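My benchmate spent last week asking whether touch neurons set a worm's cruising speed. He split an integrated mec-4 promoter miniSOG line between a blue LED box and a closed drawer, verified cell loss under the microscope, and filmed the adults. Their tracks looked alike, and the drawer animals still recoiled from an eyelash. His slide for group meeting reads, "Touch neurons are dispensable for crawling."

Compare the drawer animals with transgene-free worms of the same background before presenting that slide. Keep both unilluminated, and film well-settled hermaphrodites on food, away from vibration, where the lethargy is clearest. Simply making miniSOG in these neurons can slow a worm, so similar tracks may reflect a shared defect. Neither verified cell loss nor an eyelash response excludes that. Experience elsewhere is inconsistent, which is why this line needs its own measurement. Should the drawer animals prove slow, change "dispensable" to "unresolved" and repeat with an independent or weaker-expressing line.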